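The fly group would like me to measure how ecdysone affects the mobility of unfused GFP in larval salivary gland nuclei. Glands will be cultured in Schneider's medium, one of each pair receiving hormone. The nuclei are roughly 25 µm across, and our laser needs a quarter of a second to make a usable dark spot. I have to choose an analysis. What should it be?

I'll be inferring speed from a pooled signal, after a disturbance long enough for quick movers to escape. That arrangement gives extra weight to whatever dawdles. Fit it with one rate, and a few more dawdlers can masquerade as a slower population.

If hormone increases a small slow pool of GFP, then, I could get a lower D and announce a change in the nucleoplasm, although the fast D was the same. Shrinking the pool would mimic faster diffusion. Cell-culture labs haven't agreed that the pool exists, and I certainly can't presume it in glands.

The analysis must therefore let me find out, since a few percent could be enough. I'll solve the diffusion equation inside each traced nucleus, running the bleach for its full 250 ms and including the wait before imaging. One component comes first, for treated and untreated glands alike. I'll then try two, simulating both from before the bleach, because the first dark image can't tell me how the loss was divided between them. Unless the addition removes an early residual pattern that recurs between dissections, I'll drop it. Where it does, I'll ask separately whether hormone changes the fast D and whether it changes the slow fraction.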